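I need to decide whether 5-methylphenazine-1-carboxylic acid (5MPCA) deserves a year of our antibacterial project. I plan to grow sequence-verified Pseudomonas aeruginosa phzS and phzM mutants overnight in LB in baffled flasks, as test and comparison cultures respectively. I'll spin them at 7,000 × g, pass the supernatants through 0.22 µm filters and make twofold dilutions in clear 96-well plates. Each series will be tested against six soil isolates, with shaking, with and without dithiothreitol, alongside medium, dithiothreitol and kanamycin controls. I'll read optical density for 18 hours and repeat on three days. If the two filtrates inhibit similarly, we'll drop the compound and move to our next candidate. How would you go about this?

The genetic logic is reasonable. PhzM methylates phenazine-1-carboxylic acid to make 5MPCA, and PhzS converts that product to pyocyanin. A phzS mutant should therefore produce 5MPCA, whereas a phzM mutant should not. The decision, however, depends on how much intact compound reaches the soil isolates.

5MPCA is a reactive intermediate that is normally consumed soon after it forms. During overnight growth in LB, it can react with amines and other nucleophiles, giving red aeruginosin-type products or adducts with cellular material. Its charged structure may also limit release, and anything retained by cells leaves with the pellet. The filtrate could therefore contain very little 5MPCA despite an active pathway, with further decay during the 18-hour assay. Findings on 5MPCA recovery from phzS mutant cultures are, however, mixed across laboratories. Red colour would not establish that the parent compound remained.

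Meanwhile, both filtrates can contain phenazine-1-carboxylic acid, rhamnolipids, quinolones and other inhibitors. Similar inhibition is thus quite plausible even if 5MPCA is potent. Dithiothreitol cannot restore material already converted or removed, and reduction may accelerate its loss. The kanamycin control shows that inhibition can be detected, but says nothing about exposure to the candidate.

The remaining risks matter less. Pigment absorbance can be recognized in the initial readings, shaking should support oxygen-dependent redox cycling, and the dithiothreitol control covers that reagent's own toxicity. Changing the filter material would not address losses that occurred in the flask.

The filtrate comparison carries a high risk of a false negative and should not decide the project. Two changes are warranted. First, test freshly dissolved synthetic 5MPCA against the same isolates, with phenazine-1-carboxylic acid as the comparator. Second, measure intact 5MPCA by LC-MS in the assay medium at dosing and during incubation. Weak inhibition despite confirmed exposure would justify dropping it. Rapid disappearance might also make it a poor candidate, but that would be a decision about stability, with potency still unresolved.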